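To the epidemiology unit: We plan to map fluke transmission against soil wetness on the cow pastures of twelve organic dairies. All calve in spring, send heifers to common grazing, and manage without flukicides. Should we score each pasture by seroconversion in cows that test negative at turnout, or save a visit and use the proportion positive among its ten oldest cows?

Reply: The cheaper design assigns each individual's accumulated history to its present coordinates. When individuals move and the trait endures, risk gets mapped to where they ended up. Infections from the commons would be credited to your cow pastures, making safe, dry ground look hazardous and possibly hiding the effect of wetness.

This could involve far more than the odd animal. Untreated heifer infections appear able to keep many cows seropositive for years, so use seroconversion.

Before turnout, measure numerical antibody levels across age groups and test the cows' faeces. Antibodies that taper with age, with little egg shedding, will flag herds where persistence is likely. Enrol cows negative on both blood and faeces, and repeat serology at housing. Count a conversion against a pasture only when dry-cow fields and other exposures are ruled out.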